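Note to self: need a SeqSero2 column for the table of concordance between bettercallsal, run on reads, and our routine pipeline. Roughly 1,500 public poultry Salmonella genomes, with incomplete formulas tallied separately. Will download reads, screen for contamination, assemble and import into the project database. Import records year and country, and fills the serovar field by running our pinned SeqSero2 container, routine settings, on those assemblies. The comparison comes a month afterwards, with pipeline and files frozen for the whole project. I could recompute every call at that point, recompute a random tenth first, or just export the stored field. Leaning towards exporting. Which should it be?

The reads start in a public archive, where they come with a submitter's serovar label that might reflect slide agglutination, another program or a guess. If that label could end up in the serovar field, exporting would give me a column that only looked like SeqSero2 output. But import records year and country, and fills the serovar by actually running SeqSero2, so the archive label has no route into it.

Next the reads are screened and assembled. A mixed sample could contribute antigen genes from two strains, which is what the contamination screen is there to catch. Assembly could also break the O-antigen region or lose part of fliC or fljB, leaving an incomplete formula. Those are being tallied separately, and any such loss is part of how the routine pipeline performs. If bettercallsal recovers a serovar from reads that we miss from contigs, the table ought to show that disagreement. Running SeqSero2 again on the same contigs would not restore the missing sequence anyway.

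The assemblies then become calls. Here I would worry if import used a different version, antigen database or mode from the pipeline I mean to evaluate. It uses our pinned container with routine settings, so the stored value is the very result the column is supposed to hold.

After that, the calls sit for a month. They could go stale if genomes were reassembled or the software updated, but both files and pipeline are frozen for the whole project. Changes at the public archive cannot reach copies already downloaded, so both methods still trace back to the same reads.

Recomputing all 1,500 would therefore feed identical inputs to identical software, and I have no reason to expect a different answer. Recomputing about 150 is cheaper, but it still takes setting up and comparing, and I cannot identify a discrepancy it would be looking for.

I will export the stored field and use it as the SeqSero2 column.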